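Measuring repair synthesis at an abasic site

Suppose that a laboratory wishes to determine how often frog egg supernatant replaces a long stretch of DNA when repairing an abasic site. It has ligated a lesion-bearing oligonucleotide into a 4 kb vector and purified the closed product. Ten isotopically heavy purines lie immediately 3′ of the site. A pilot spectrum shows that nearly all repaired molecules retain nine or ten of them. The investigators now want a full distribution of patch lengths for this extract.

Begin by supercoiling half of the ligated DNA. Incubate it with DNA gyrase and ATP for about three hours at 37°C, mock-treat the other half, and recover both by phenol extraction and precipitation. This step matters because ligation leaves circles relaxed, a state in which Xenopus egg extract rarely replaces more than two nucleotides. Negative supercoiling can make longer patches the predominant outcome, despite the topoisomerases in the extract. The pilot therefore cannot define the reach of the repair enzymes.

Establish that the treatment worked by electrophoresis with chloroquine or with no intercalator. An ethidium gel is a good test of closure but a poor test of supercoiling.

Extend the substrate set in the same paired fashion. Include downstream sequences of differing GC content, since GC-poor DNA permits longer patches even when relaxed. Include a separate construct with ¹³C/¹⁵N nucleotides 5′ of the lesion, because short upstream excision is common in this extract. Measuring loss of built-in label avoids interference from the extract's dNTP pools.

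Incubate the two forms simultaneously, using about 150 nM plasmid and 1.5 µg/µl protein initially, and repeat at another protein concentration. Supply the lesion intact, as prior cleavage shifts repair toward single nucleotides. Sample over time to verify completion, typically near one hour.

Release the labeled fragment and examine it by negative-ion electrospray, for which mass = charge × (m/z + 1.008). Starting from the calculated mass of a repaired fragment retaining all labels, each decrement of about 15 Da represents one purine replaced. Normalize each peak height to the sum of the repair products. Molecules lacking all ten labels have patches of eleven nucleotides or more.

State the topology, sequence and extract concentration beside each distribution. Support for the topology effect remains limited, and its mechanism and relevance to chromatin are unresolved. Any new extract should be tested with both forms.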